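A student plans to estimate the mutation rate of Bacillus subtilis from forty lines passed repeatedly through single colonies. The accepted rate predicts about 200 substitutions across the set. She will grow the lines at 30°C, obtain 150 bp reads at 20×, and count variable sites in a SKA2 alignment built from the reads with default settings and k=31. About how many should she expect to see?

Her rate comes from a tally in which each event must reach a set level to register. Events below that level are scored as nothing, so weakness of signal is read as rarity. Counting mammary progenitors by visible organoids has this flaw: cells that form tiny clones leave apparently empty wells, and seem scarcer than they are.

Her empty wells are sites whose k-mers occur fewer than five times. Read ends and quality filtering push k-mer coverage well below the nominal depth, and the alignment needs each site in most lines. The bacterium will seem to copy its DNA more faithfully than it does.

The size of the loss can't be deduced from the analogy, and is known mainly from simulation. At 20×, the default minimum count can remove most SNPs, so she might see only 60 to 90. She should run `ska cov`, including her shallowest lines, inspect the fit and trough, and rebuild with the indicated `--min-count`, instead of multiplying by a correction factor. With the likely value of 3, she can expect roughly 180.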